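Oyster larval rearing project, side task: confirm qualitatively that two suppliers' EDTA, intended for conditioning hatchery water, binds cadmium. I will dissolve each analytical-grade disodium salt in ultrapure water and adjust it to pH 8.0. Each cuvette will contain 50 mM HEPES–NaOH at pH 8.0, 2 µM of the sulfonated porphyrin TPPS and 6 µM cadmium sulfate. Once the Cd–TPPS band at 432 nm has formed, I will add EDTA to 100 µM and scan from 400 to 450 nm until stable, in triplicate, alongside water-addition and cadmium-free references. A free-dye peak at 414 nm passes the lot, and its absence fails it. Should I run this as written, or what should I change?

I am relying on EDTA being able to take cadmium back out of a porphyrin. If it could not, a perfectly good lot would leave the 432 nm band untouched and fail. Many metalloporphyrins do resist chelators, and copper or nickel TPPS would make this test useless. Cadmium, though, is too large to fit the cavity. It sits above the ring plane, exposed and labile, so it should exchange on a bench timescale. Since I am scanning until the spectrum settles, I do not need the release to be instantaneous.

Does the equilibrium go far enough? At pH 8, the conditional constant for cadmium with EDTA is around ten to the fourteenth, while the porphyrin must give up two tightly held protons and binds far more weakly. With 100 µM EDTA against 6 µM cadmium, transfer should be essentially complete. HEPES hardly competes for the metal, and ultrapure water brings no meaningful calcium or magnesium. Seawater would, but I am only asking whether these lots bind cadmium.

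Could the free-dye peak appear without chelation? Acidification would release cadmium, and disodium EDTA is mildly acidic, but my stocks are adjusted to pH 8.0 and enter 50 mM buffer. That also keeps me well clear of the protonated dye, whose band near 434 nm could mimic the complex. Any change from dilution or light exposure would show in the water-addition reference.

The readout itself looks comfortable. At 2 µM, the Soret absorbance should be about one in a standard cuvette, and peaks 18 nm apart are easy to distinguish. Some dye may remain unmetalated beforehand, but my two references already show what no release and complete release look like.

I will run it as written, passing each lot that restores the 414 nm peak. I am confident that it answers this qualitative question.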